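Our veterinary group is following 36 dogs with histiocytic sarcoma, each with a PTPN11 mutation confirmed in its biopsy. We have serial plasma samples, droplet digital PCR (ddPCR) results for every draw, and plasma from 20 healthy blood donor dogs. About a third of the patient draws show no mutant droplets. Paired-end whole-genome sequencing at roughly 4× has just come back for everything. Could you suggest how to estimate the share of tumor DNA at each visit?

Run ichorCNA with canine GC and mappability tracks, low-purity starting values and a reference panel made from some of your donors. Then find out what its low readings mean in your hands. Expectations come from human plasma and need checking in dogs.

1. Allow for either behavior at low burden. Estimates can stall near 5%, even at 6× with these settings, but in many datasets they drop below 3% or to zero. Zero does not exclude tumor DNA.

2. Measure your floor, which matters most. Process donors left out of the panel, plus draws from dogs independently known to have little disease. Donors alone can make the floor look too low.

3. Correlate ichorCNA with ddPCR within each quartile of positive allele fractions, since high values can conceal poor agreement lower down. If estimates flatten while allele fractions keep falling, report that plateau as unquantifiable.

4. Treat ddPCR-negative draws well above the floor as plausibly real. The PCR examines one locus, so its detection limit does not cap tumor fraction. Leave plotting room for tens of percent. Compare gains and losses with the biopsy and neighboring visits, and review the dog's clinical course.

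5. Calculate the chance of sampling no mutant molecules as exp(−300 × nanograms assayed × expected allele fraction). The human figure of 300 copies per nanogram is slightly conservative for dogs. A tiny probability rules out low input as the explanation.

6. To quantify beneath the floor, calculate GC-corrected ratios of 100–150 bp to 151–220 bp fragments in 5 Mb bins. Train a random forest to predict ddPCR allele fraction from their first two principal components, arm-level aneuploidy summaries and weights from a normal mixture fitted to fragment lengths. Doubling its output approximates tumor fraction for diploid heterozygous mutations.

7. Validate by leaving out whole dogs, and assess the low range separately. Performance is not established for residual disease or tumors with few copy number changes.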